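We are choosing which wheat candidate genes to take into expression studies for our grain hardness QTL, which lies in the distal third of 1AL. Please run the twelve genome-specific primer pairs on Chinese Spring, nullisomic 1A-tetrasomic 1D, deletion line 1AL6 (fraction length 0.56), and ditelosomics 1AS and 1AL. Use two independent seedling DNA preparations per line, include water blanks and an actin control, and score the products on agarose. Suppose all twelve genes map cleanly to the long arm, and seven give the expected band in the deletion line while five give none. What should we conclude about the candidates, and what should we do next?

My first reading is that the five missing genes lie beyond the breakpoint, in the distal 44% of 1AL, and the other seven lie nearer the centromere. Since the distal third begins at about 0.67, that favours the five without placing them inside the QTL. If our "distal third" comes from a genetic map, the physical position is probably further out still, because wheat recombines mostly towards its chromosome ends.

Could the bands themselves mislead me? Amplification from 1B or 1D would have appeared in the nullisomic and ditelosomic 1AS, so clean arm assignments dispose of that. Failed PCR is unlikely with two preparations, actin and seven successful products from the same line. A plant carrying an intact 1A would have amplified all twelve.

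What those controls cannot tell me is the structure of the deleted chromosome. I am treating it as a normal arm cut once, with everything distal lost, but 0.56 is a length measured under a microscope. It does not translate exactly into sequence, and the breakage that produces these stocks can also leave rearrangements or additional losses. A retained distal fragment would make me discard a good candidate, while a separate internal deletion would promote a poor one. I think a simple terminal deletion is more likely, but with only one deletion line, either history could give seven bands and five blanks. Fortunately, Chinese Spring is also the reference genome, so checking needs no more bench work.

I will treat the five as provisional favourites and, before dropping any gene, locate all twelve amplicons and the QTL's flanking markers on the reference sequence. If the seven all lie proximal to the five, I will accept the bins and take forward those inside the QTL interval for expression in developing grain. If the groups interleave, or a retained gene falls within the interval, I will choose by sequence position instead.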